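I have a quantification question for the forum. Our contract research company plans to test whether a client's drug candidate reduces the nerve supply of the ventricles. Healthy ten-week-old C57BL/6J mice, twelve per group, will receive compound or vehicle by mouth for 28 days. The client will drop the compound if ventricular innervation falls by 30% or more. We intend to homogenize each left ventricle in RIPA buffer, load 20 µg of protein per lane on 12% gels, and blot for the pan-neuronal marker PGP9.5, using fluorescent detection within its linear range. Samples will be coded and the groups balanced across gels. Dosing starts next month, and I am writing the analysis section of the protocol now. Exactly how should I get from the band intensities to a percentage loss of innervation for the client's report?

The usual calculation is to normalize each band to total protein and take 100 × (1 − treated mean/vehicle mean). That equals nerve loss only if nearly all the PGP9.5 comes from nerves and the amount per length of axon stays constant.

Linear detection, coding and balanced gels deal with saturation, observer bias and gel effects. They cannot tell you which cells supplied the protein. Nerves are a tiny part of the ventricle, and PGP9.5 can also be expressed by non-neuronal cells, including stressed cardiomyocytes.

Could weak expression elsewhere matter? Assume nerves make up 0.5% of ventricular protein and are 200 times richer in PGP9.5 than the rest. They contribute 0.005 × 200 = 1 unit against 0.995 from everything else, or about half the band. A true 30% loss then reads as 30% × 0.5 = 15%. With fivefold greater enrichment, it reads as 30% × 5/6 = 25%. These assumptions cannot supply a correction factor, but they show how a compound that should be dropped might pass.

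Starting with healthy mice makes injury-related expression less likely in the controls, but says nothing about 28 days of drug exposure. The compound might raise PGP9.5 in muscle, hiding nerve loss, or lower it in intact axons, mimicking loss. Homogenizing the whole ventricle removes your chance to tell.

I would therefore not convert the bands to a percentage loss of innervation. Amend the protocol now to fix systematically sampled slices from base to apex before homogenizing the remainder. Stain for PGP9.5, estimate fiber length density by blinded stereology, and multiply by ventricular tissue volume so that altered muscle size cannot masquerade as altered innervation. Report 100 × (1 − treated mean length/vehicle mean length), with a 95% confidence interval using mice as the units, and apply the 30% rule to that. Report the blot only as a change in PGP9.5 protein.

I am confident the blot alone cannot support this decision. I expect it would understate real loss, but cannot say by how much.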